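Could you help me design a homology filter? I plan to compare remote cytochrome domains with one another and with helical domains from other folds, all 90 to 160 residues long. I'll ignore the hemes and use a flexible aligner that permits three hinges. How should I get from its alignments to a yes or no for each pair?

Think first about the hinges, which let the method change a candidate's shape. A fit with that much latitude flatters false matches too, because it removes differences in layout and leaves only the parts to be compared.

Your parts are helices, and one helix looks much like another. Measured after bending, an unrelated bundle can have an RMSD low enough to pass for a cytochrome, even with just three hinges.

Take only the residue matches from the aligner, then, and calculate RMSD rigidly. Read the N matched Cα pairs from the original files, superpose them all as one body, and switch off outlier rejection. Score each comparison as RMSD − mN. On labeled pairs, choose m and a threshold that reject the most decoys while keeping, say, 90% of homologs, and answer yes below that threshold.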